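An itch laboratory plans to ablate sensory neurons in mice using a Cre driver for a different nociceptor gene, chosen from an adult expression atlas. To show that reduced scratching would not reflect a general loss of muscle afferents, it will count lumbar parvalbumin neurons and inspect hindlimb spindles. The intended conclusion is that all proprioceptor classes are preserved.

A quick verdict of "all preserved" would count unexamined neurons as healthy. With Trpv1-Cre in mice, embryonic expression captures some back muscle proprioceptors that contact the median motor column, and limb spindles and lumbar totals cannot establish their survival. Another driver may behave differently, so start by mapping it with a reporter at the study age. If proprioceptors are labeled, follow their projections. For back afferents, first compare erector spinae endings, median column boutons and thoracic counts with littermates, since totals alone may miss losses. Restrict the conclusion to the populations examined.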